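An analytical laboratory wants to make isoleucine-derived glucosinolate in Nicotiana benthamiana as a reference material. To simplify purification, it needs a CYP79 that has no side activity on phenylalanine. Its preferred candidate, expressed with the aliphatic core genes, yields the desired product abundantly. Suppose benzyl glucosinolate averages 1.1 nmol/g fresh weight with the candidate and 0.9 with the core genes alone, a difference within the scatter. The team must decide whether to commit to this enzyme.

**Question 1. How much of the benzyl glucosinolate could the candidate be making?**

It could be making all of it. Subtraction gives 0.2 nmol/g, but assumes that the leaf keeps supplying 0.9 after the candidate is added. An active CYP79 can push that host contribution below detection.

With candidate mean M and no-CYP79 mean B, the enzyme's share lies between max(0, M − B) and M. Here that is 0.2 to 1.1 nmol/g, before sampling error and provided the candidate does not raise host production. More leaves would sharpen both means without closing this gap. Phenylalanine use is unresolved.

**Question 2. What experiment would help settle it?**

Infiltrate three treatments together: the candidate, no CYP79, and a similarly active CYP79 that does not accept phenylalanine, such as CYP79D2. Hold the downstream genes and each strain's dose constant. Measure all products in all three, and present the unsubtracted amounts side by side with detection limits.

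Compare the controls first. If their benzyl levels agree closely, subtraction is defensible. If CYP79D2 lowers benzyl, the background is not additive. If it eliminates benzyl while the highly productive candidate keeps it, weak side activity is likely. Confirm this by giving candidate microsomes only phenylalanine and assaying the oxime.

CYP79D2 cannot serve as a substitute blank. Suppression is known from very little evidence, all involving highly active enzymes, and its extent may differ with the candidate.

**Question 3. What else is needed before the team commits?**

The comparison should be run with both the aliphatic and aromatic core sets. Each handles both substrate classes, and switching can shift a product severalfold. Any chain elongation genes need their own treatment. The team should then choose an enzyme and pathway together, judging purity from unsubtracted amounts, since those are what enter the extract. For now, it cannot describe this candidate as free of phenylalanine activity.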